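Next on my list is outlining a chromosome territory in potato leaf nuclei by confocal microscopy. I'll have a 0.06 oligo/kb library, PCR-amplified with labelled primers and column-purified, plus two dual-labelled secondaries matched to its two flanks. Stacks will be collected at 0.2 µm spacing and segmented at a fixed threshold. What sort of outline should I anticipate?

I'll be putting in both halves of a duplex, with reporters for just one sequence at either end. Base pairing distinguishes a sequence from its complement, so any such scheme wastes half its attachment points.

Both strands will bind within the territory, but two of their four flanks will go unreported. Weak edges may then fall below threshold, making the territory look too small or broken up.

Better to co-hybridize four dual-labelled secondaries, adding the reverse complements of the present pair. In cucumber spreads this brightens the paint even though they can bind each other. For potato nuclei it's only an expectation, so I'll check that intensity climbs from zero to two to four at unchanged laser power and gain. I'll premix the four at 10 µM, use about 1 µL per 20 µL, and denature them with the probe.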